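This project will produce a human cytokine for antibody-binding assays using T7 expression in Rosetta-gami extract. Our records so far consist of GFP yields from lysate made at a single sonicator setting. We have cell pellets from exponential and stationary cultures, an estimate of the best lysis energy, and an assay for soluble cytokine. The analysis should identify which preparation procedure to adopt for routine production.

**Design.** We will select sonication energy and run-off jointly. Run-off consists of incubating clarified lysate for one hour at 37°C and spinning it again. It can restore activity after excessive sonication yet be unhelpful at optimal energy, so a verdict reached at one setting could mislead us.

Each harvest will be lysed at 0.5, 1 and 2 times the estimated optimum in J/ml, then divided between run-off and immediate freezing. All twelve extracts will be assayed in triplicate for 20 hours at 30°C.

**Outcome.** Soluble cytokine will determine the choice, because GFP may benefit from run-off where a human protein does not.

**Analysis.** Within each dose and harvest, we will calculate mean yield with run-off divided by mean yield without it. We expect ratios above one at the doubled dose. ANOVA will test the interaction between energy and run-off.

**Decision.** We will adopt the combination with the highest absolute yield, which may well omit run-off. Because supporting evidence covers few proteins, a fresh preparation must confirm the choice.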